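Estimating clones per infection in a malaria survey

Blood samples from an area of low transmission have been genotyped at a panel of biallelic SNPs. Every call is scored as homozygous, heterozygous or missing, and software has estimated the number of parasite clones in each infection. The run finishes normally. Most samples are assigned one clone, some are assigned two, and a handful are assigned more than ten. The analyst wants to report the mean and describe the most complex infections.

Check first: Inspect the calls behind the largest estimates. Ten unrelated clones should make most informative loci heterozygous, so an almost entirely homozygous sample is suspect.

Likely problem: In THE REAL McCOIL's categorical method, a generous maxCOI allows some single-clone samples to receive very high estimates, especially those with many missing or minor-allele calls. Their credible intervals can also miss the truth. Poorly fitted allele frequencies or poor convergence may contribute, but the cause is unsettled.

Remedy: Lower maxCOI to the highest clone number credibly supported by independent local genotyping, and choose a starting value, M0, no greater than that. If there is no local information, report results under several caps.

Confirmation: Repeat the fit with different caps and starting values, and compare individual estimates, including the single-clone calls. Homozygous samples that leap upward are artifacts. Raise the cap if samples reaching it have heterozygosity that supports more clones.

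Limits: The support comes from simulations. Too low a cap conceals complex infections, and a tight one is unsuitable where transmission is high.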